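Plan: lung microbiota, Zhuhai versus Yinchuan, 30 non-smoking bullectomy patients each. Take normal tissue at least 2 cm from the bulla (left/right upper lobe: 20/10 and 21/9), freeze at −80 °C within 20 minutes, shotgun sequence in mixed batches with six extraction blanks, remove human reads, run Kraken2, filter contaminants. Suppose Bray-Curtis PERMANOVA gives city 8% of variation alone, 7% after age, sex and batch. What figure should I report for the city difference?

A misleading city effect would have to come from something that tracks city but escapes the blanks and batch mixing. Lobe is one candidate, since surgery dictates where tissue is taken. However, all samples come from upper lobes, and the left-sided shares are 67% and 70%, a difference of one patient. Even a substantial left-right difference would mostly add variation within cities and could hardly generate 7% between them.

Collection is the other candidate, because extraction blanks never encounter either hospital's instruments, saline or containers. This can matter in tissue with so little microbial DNA, but contaminants would need to differ consistently between hospitals and remain reasonably abundant after filtering to drive Bray-Curtis distances. Nothing given indicates that, although a separation led by typical water or skin organisms would be a reason to test collection materials. The small drop from 8% to 7% shows that age, sex and batch account for little of the association.

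Report the adjusted figure: city accounted for about 7% of the variation in Bray-Curtis composition after age, sex and batch (R² = 0.07), with its permutation P value and the unadjusted 8% alongside. Describe it as an association in bullectomy patients, noting that city also includes the place of collection.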